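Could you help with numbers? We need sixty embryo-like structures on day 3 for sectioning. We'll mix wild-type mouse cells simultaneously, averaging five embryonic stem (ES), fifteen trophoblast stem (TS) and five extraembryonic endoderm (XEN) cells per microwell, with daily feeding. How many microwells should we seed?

Your yield depends on two cell types sharing one partner. In such arrangements, a plentiful rival can take every place, much as wrong entries in a peptide database capture spectra from the true sequences.

Here, that requires enough XEN to cover the ES cluster during the first day's sorting. XEN grips ES harder than TS does, so about ten cells can exclude TS. You have five, which generally leaves room for TS to attach before XEN spreads over both.

Keep your recipe and budget on the usual yield of about 15%. That means 400 microwells, or 600 for a margin. Results on XEN dose differ between labs, so confirm your yield during routine scoring, counting structures with touching ES and TS compartments inside one coat.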